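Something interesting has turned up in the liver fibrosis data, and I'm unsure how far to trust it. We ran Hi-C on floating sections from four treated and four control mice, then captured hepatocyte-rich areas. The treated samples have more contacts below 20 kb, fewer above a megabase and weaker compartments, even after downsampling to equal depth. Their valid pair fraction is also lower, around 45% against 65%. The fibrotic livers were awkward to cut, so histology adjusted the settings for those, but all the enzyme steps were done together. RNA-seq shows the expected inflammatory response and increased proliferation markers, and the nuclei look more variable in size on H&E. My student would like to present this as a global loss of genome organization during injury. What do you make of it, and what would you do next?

I wouldn't present that claim yet, because my first suspicion is that histology cut the fibrotic livers thicker. In fixed liver, MboI digestion can be poor above about 10 µm even in floating sections, possibly because the enzyme penetrates poorly. Extra thickness, compounded by collagen, could have reduced digestion and ligation despite the shared enzyme steps. That would fit both the lower valid fraction and the excess of short contacts, and downsampling corrects neither.

Ask histology exactly what changed, especially the thickness. Then compare dangling ends, religation products and read orientations by distance for each mouse. Excess inward-facing pairs at short distances would point to the chemistry. Drop pairs below 20 kb, match cis depth and recalculate compartment strength, although a surviving difference could still be technical.

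The decisive test is to recut both groups at the same thickness, 8 to 10 µm, also cutting control liver at both original settings. If the control acquires the phenotype, you have your explanation. The thickness limit may shift with enzyme, fixation and fibrosis, so check digestion on a gel with your own restriction enzyme before making libraries. If thin fibrotic sections won't cut or still digest poorly, switch to isolated nuclei.

Proliferation, altered ploidy and infiltrating cells come next, since each could shift the average map. Ki67 and CD45 staining will show their likely contribution alongside DNA content, and Hi-C on HNF4α-positive nuclei matched for ploidy would largely control for them. The RNA-seq and H&E confirm injury but don't validate the contact changes.

For now, your student can show a preliminary difference, with the cutting change and valid pair fractions on the same slide.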